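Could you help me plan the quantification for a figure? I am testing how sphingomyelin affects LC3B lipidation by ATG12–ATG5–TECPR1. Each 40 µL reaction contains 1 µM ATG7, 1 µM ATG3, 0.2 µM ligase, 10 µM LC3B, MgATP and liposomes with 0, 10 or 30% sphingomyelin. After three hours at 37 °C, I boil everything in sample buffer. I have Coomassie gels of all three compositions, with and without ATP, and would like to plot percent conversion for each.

The bands on your gels come from a relay. ATG7 uses ATP to AMPylate the C-terminus of LC3B, which then passes through ATG7 and ATG3 onto lipid. The lipidated product runs ahead of LC3B-I, but the soluble AMPylated form can run there too. Boiling the whole mixture pools them, so even liposomes that support no conjugation can look productive. Leaving out ATP removes both and cannot expose the problem.

I would repeat the experiment as follows.

1. Preclear the protein stocks by centrifugation. Prepare complete, no-ATP and no-ATG3 reactions for each composition, plus a tube without liposomes. The no-ATG3 tube matters most because it keeps membranes and AMPylation while blocking conjugation.
2. After incubation, and before adding any detergent or sample buffer, spin at roughly 180,000 × g for 30 minutes. This is the decisive step, since LC3B-II sediments and the intermediate stays dissolved.
3. Immediately transfer all the supernatant. Bring it and the pellet to 80 µL each, at the same final sample buffer strength.
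4. Run equal volumes in adjacent lanes, stain with Coomassie and measure background-subtracted bands in the linear range.
5. Calculate **% lipidated = 100 × fast pellet band / sum of every LC3B band in both lanes**.
6. Confirm that the fast pellet band needs ATP, ATG3 and liposomes. Use the no-ATG3 and no-liposome pellets to establish background sticking.
7. Check sedimentation of each composition with a fluorescent lipid tracer, because unequal recovery could mimic a sphingomyelin effect. If recovery is poor, spin longer or float the liposomes.

A fast supernatant band that survives omission of ATG3 but requires ATP and ATG7 points to AMPylation. That assignment rests on reaction requirements, and no typical amount is established. Its share of total LC3B estimates your original error. Do not subtract one fixed value from the old gels, since productive reactions may consume the intermediate.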